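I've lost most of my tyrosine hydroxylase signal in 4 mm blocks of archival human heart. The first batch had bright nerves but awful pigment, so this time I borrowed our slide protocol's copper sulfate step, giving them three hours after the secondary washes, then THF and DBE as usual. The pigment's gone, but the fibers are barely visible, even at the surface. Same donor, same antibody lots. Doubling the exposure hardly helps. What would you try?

The copper step is the likeliest culprit, and I'd move it before the antibodies. Slides tolerate it after staining, but in cleared blocks it can suppress the label along with the pigment, probably by acting on the bound dye. Loss at the surface argues against poor penetration, and your first batch shows that the antigen and clearing are fine.

I'd try this:

1. Confirm it on offcuts. Stain them, image in buffer, give half the copper treatment, and image again before and after clearing. An immediate drop implicates copper directly. A drop only after clearing in the treated half suggests copper carryover. If both halves fade, suspect peroxides in the THF or DBE, and test or replace those bottles. Reimaging a first batch block also checks the microscope.
2. For new blocks, bleach first with 5% peroxide in methanol overnight at 4°C, repeating if they remain brown, and rehydrate. Then give 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in the dark. Wash in PBS twice for an hour, then overnight, and stain as usual. The pigment should stay suppressed through weeks of staining and clearing.
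3. Results with this order vary between labs, so first compare pieces with and without pretreatment, including no-primary controls. At identical settings, pigment should dim while fibers hold, at both surface and center. If lipofuscin persists, add a few days under bright white LEDs in cold PBS before staining.
4. Attempt a rescue on one dim block. Take it back through THF into buffer, wash in 10 mM EDTA at about pH 8 for a day or two with several changes, and check the surface. Don't count on washing to restore the signal, and some pigment fluorescence may return. If it stays dim, restain with fresh secondary, adding primary again if a trial slice needs it.

The dependable fallback is your original protocol with a far red secondary and a separate autofluorescence channel. Cardiac lipofuscin forms granules beside the myocyte nuclei that show in both channels, so it is fairly easy to mask from long, continuous nerves. Bright fibers with some pigment will give you better data than a clean, dim block.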